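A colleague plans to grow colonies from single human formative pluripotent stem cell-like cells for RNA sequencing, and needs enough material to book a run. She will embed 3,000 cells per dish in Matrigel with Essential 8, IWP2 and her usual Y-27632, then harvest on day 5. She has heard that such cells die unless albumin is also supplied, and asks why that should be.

The reason is unknown. Essential 8 lacks albumin, which might limit oxidative damage, deliver lipids or bring along other bound factors. The effect itself is clearer: these sparsely embedded cells die despite Y-27632, and albumin improves survival to around CloneR's level. Her plan therefore risks leaving too little RNA.

She should include 1% human serum albumin with 10 µM Y-27632 throughout the five days, retaining IWP2. Since results vary between labs, she should compare day-5 colonies in triplicate dishes with and without albumin, then size the sequencing harvest from the better condition.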